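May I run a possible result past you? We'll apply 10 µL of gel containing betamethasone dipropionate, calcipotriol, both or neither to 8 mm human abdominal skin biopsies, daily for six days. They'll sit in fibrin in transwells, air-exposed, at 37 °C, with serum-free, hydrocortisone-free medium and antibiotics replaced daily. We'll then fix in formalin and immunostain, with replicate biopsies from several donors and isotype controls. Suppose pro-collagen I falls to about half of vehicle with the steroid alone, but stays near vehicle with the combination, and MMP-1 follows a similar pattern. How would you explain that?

Start with the drugs, which cross the epidermis, with some perhaps creeping round the cut edge. Could the combination simply deliver less steroid? It would have to deliver much less, which is unlikely with a matched gel and generous daily dosing.

Fibroblasts then make pro-collagen I, secrete it and cleave it into collagen, so its staining mainly reflects recent synthesis. MMP-1 is also secreted, and some is lost to the medium, while its stain usually includes inactive enzyme. Fixation and washing losses should be similar across arms.

Could both signals be fading because the skin is deteriorating? Some decline is likely, but fed, air-exposed explants generally remain responsive for six days, and your vehicle biopsies age equally. Deterioration would have to strike the steroid arm selectively and spare the combination, which is much less plausible than regulation of these proteins.

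I would conclude that calcipotriol counteracts betamethasone's suppression of matrix turnover. Glucocorticoid signalling lowers collagen synthesis and represses AP-1-driven MMP-1 expression, so both falling together makes sense, and vitamin D receptor signalling apparently offsets this. Your calcipotriol-only arm will help distinguish independent stimulation from specific antagonism. The result fits a lower potential for atrophy, although it does not establish net collagen deposition or preserved skin thickness.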